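Six days into treatment with an inhibitor of the enzyme MTAP, some prostate cancer cultures show no response to low doses. By twelve days they are highly sensitive, possibly because extra enzyme shields them only at first. Chosen early as unresponsive controls, they would be the wrong controls.

Microbiologists can be caught out too when feeding carbon-13-labelled hexadecane to methane-producing cultures. For unknown reasons, consumption can trail that of unlabelled material by weeks, so bottles opened on the familiar date may contain little labelled DNA.

The mechanisms need not be related. Each negative comes from applying a faster case's calendar to a slower one.

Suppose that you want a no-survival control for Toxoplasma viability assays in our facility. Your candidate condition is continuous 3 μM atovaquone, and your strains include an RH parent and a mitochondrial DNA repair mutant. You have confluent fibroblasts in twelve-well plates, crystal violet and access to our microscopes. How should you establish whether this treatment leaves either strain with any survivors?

You would be certifying an absence, so it matters how long a positive could take to emerge. Untreated parasites plaque in 5–7 days, like the prompt cancer line or unlabelled bottle. Drugged ones may fall well behind. An early blank could lead you to adopt a "dead" control full of living parasites, and subtract their signal as background in later assays.

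Mitochondrial repair mutants can outlast continuous atovaquone while growing too slowly to plaque on the standard schedule, and some parental parasites can survive too. We recommend seeding about 500 tachyzoites per well, allowing 4–5 hours for invasion, then replacing the medium with drug and leaving it on. Fix separate vehicle plates while countable. On days 5 and 7, search spare treated wells at high magnification for healthy vacuoles. Fix the undisturbed treated plates together at about day 12, count even the smallest plaques, and reject the control for any strain that produces them.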